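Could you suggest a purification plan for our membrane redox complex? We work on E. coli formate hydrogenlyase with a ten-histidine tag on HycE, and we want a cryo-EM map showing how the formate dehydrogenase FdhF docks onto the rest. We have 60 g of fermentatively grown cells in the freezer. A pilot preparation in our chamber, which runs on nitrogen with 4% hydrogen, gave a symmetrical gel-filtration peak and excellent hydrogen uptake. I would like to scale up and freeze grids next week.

The usual choice for an oxygen-sensitive enzyme is to stay in the chamber, but purification under hydrogen strips almost all FdhF from this complex. Neither your peak shape nor your activity shows that it is there. For this map, work in air from lysis through grid freezing, which retains FdhF on some particles.

Hydrogen is a substrate, and reduction of a metal site in HycF may loosen its hold on FdhF. That explanation is unproven and the evidence comes from one laboratory, so compare your pilot and the new preparation on a gel. Changing the lysis method is unlikely to help.

1. Lyse 10–20 g of your cells in air, by sonication or pressure, in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
2. Clear at 4,000g for 15 minutes, then pellet membranes at 100,000g for one hour.
3. Extract with 0.5% LMNG for one hour, and include 0.005% in later buffers.
4. Load and wash nickel resin with 50 mM imidazole. Expect elution at about 70–300 mM.
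5. Gel-filter without imidazole. Take the earlier of the two main species, since the later lacks HycC and HycD.
6. Pool fractions in which the 80 kDa FdhF band co-elutes with the Hyc subunits, and confirm its identity by mass spectrometry.
7. Expect less than one FdhF per complex. Measure the yield before thawing more cells, and then freeze grids in air.

Look for FdhF against HycB and HycF, and report these as contacts of the air-exposed complex. You should expect roughly twentyfold lower hydrogen uptake, damage at the [NiFe] site and proximal cluster, and some particles without a membrane arm. Interpret those regions cautiously, and keep your chamber procedure for activity or active-site work.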